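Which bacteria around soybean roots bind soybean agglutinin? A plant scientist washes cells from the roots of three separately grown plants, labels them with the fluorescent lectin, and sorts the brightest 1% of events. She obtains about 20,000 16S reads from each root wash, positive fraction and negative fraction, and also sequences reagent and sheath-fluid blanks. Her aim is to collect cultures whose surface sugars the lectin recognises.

The selection rule follows from counting cells. Among N cells, a taxon of relative abundance u contributes N × u. If each is sorted as positive with probability b, then N × u × b reach a tube holding N × f cells, where f is the positive proportion. The taxon's share there is p = u × b / f, giving b = f × p / u.

Now imagine a taxon present at one cell in 100,000 that always binds. Ignoring amplification bias, it should yield 0.2 reads in the wash and 20 after sorting. It will usually be missing from the wash data, so deleting taxa absent from the input would discard a perfect binder. Substituting a pseudocount would only make b depend on an arbitrary number.

Nothing in this calculation depends on habitat. An intact cell from a hand or the irrigation water is sorted by the same rule. Reagent DNA, however, enters regardless of binding and should also appear in controls. These facts lead to five steps.

1. Estimate b only where u is dependable, meaning detected in all washes and above 0.1% in at least two. Rank the means across plants, checking that they do not track u.

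2. Keep a separate, unscored list of variants missed in the washes but repeatedly found in positive fractions, including those unexpected on roots.

3. Move down any that reach similar levels in blanks or in negative fractions containing the same number of cells.

4. Culture from both lists, trying each species that matches a selected variant.

5. Stain each culture at the sorting concentration and in a titration, with an unstained control and an antibody-only control if one is used for detection. Require competition by GalNAc, which this lectin recognises. Staining that cannot be blocked counts as nonspecific.

The arithmetic shows that hidden binders are possible, but only testing reveals how many there are. A negative culture remains inconclusive because glycans depend on strain and medium. A positive one establishes binding, while root residence needs its own evidence, such as qPCR on the original wash.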